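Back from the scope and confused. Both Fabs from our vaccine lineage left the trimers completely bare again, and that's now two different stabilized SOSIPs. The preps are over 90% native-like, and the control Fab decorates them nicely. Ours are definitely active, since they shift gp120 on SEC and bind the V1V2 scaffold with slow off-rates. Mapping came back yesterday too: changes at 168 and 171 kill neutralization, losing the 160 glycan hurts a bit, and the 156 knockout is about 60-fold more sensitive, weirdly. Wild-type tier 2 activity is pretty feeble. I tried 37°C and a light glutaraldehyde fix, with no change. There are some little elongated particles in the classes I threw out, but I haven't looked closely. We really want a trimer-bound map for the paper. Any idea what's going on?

My best bet is that your lineage needs an occluded-open trimer, with protomers rotated outward but still assembled, so I'd try an N156Q SOSIP. Residues 168 and 171 put it on strand C, and strong monomer binding with feeble tier 2 activity fits poor access. The 156 glycan stabilizes the apex, so your 60-fold gain is the clue.

Those discarded particles may be Fab-bound protomers, which needn't mean the Fabs break trimers. Re-extract with a smaller box, reclassify, and compare with Fab-only and trimer-only grids. Free Fab is about 7 nm long, while a Fab on a protomer is clearly longer, with an extra lobe. Reconstruct those and superpose on closed and occluded-open models. Clashes only in the closed one support this explanation.

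Also check that both SOSIPs match your sensitive virus across strand C. If their own gp120s don't bind, suspect strain mismatch.

Make N156Q in the strain with that 60-fold effect, keeping 160 and the stabilizing mutations. Some 156 mutants bind PGT145 poorly and form more non-native particles, so check binding before using that column. If it's weak, use 2G12, provided your Env binds it. Follow with SEC, confirm intact trimers by EM, then check Fab binding by BLI.

Incubate 10 µg trimer with 36 µg Fab in 100 µL overnight at 22°C. Dilute, fix for five minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Image the parent with Fab and the mutant alone too. Testing the knockout virus against 17b and 447-52D will tell you whether it's globally open, which affects what you can claim.

Removing the glycan may not be enough. If it fails, run SEC with and without Fab after one hour and overnight, with a gel of the fractions:

- An unchanged trimer peak without Fab supports an inaccessible epitope. Try N156Q in another strain, repeating the checks.
- A shrinking trimer peak with a new, smaller complex suggests disassembly. Try incubations of a few minutes followed by fixation, or a trimer with an interprotomer disulfide.
- Fab comigrating with trimer means you're losing it on dilution, so stain within seconds of diluting or go to cryo.

If it still won't form a stable complex, solve the Fab on the V1V2 scaffold or a V2 peptide and superpose it on both trimer models. A clash or refolded strand C would explain the weak neutralization and make a good figure.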